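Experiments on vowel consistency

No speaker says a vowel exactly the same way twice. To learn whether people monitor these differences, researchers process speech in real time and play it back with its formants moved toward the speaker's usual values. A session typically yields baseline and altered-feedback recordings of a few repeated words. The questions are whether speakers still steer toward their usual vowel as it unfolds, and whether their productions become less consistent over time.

The software aims for heard = median + gain × (produced − median), but it works through imperfect estimates and filters. Because natural deviations are small, processing errors can dominate the remainder, and gain 0 may leave about half the deviation. Accurate magnification offers no assurance, since enlarged deviations dwarf the same errors. Treat a clamp as partial attenuation until the output shows otherwise.

1. Record the microphone and headphone signals, and measure both with an independent offline tracker. This is the essential step, because logged targets describe only the request.
2. Average formants in matching windows, such as 40–60% of the vowel. Add 5–30% when studying correction within the vowel.
3. Express each formant in cents as c = 1200 × log2(F / baseline median), taking the offline median for that speaker, vowel and window.
4. Find each trial's distance, D = sqrt(c1² + c2²), and each speaker's ratio, R = mean heard D / mean produced D.
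5. Pilot gain 0 first. To halve deviation, increase the gain only if R is clearly under 0.5.
6. Confirm that gain 1 yields R near 1. Examine tracks for measurement errors and constant offsets, which can inflate R under attenuation.
7. Set exclusions in advance, such as R of at least 1 under attenuation, and report R for the whole sample.

Interpret behavior against the delivered reduction. Unchanged movement toward the median may reflect use of the remaining deviation, so it cannot establish independence from hearing unless that deviation was negligible early on.

Follow production in stages of about 15 trials, since block averages can hide changes. Drift also increases distance from the median, so assess spread with 95% ellipse areas. Evidence that attenuation increases spread is only suggestive.

The figure of one half is a rough mid-vowel guide that may not transfer between systems, and the residual's audibility is unknown. Measure it on your own equipment.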